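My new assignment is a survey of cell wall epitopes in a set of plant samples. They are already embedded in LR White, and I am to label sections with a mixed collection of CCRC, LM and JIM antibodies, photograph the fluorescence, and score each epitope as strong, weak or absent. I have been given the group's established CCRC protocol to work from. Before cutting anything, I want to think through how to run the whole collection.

Most people would put every slide through that protocol and take bright CCRC labeling as proof that the run worked. However, CCRC buffers commonly contain 500 mM NaCl, in which LM and JIM antibodies may bind poorly or unevenly. My weak scores could then reflect the buffer. Since those antibodies are all from rat, I might also wrongly blame their secondary.

I will therefore split the slides and make two versions of 10 mM potassium phosphate, pH 7.2. CCRC slides get 500 mM NaCl (29.2 g/L). LM and JIM slides get 100 mM (5.84 g/L) for each wash and for the secondary dilution, with the block and primary matched as a precaution. I will record these assignments and hold them across samples.

The lower concentration is only a working value from one laboratory, so I will check faint results on replicate adjacent sections in both buffers, changing nothing else and including positive tissue and no-primary controls. Specific recovery implicates salt. Positive tissue that fails in both implicates the antibodies. Only when it succeeds at 100 mM will I score a faint specimen as having little accessible epitope.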